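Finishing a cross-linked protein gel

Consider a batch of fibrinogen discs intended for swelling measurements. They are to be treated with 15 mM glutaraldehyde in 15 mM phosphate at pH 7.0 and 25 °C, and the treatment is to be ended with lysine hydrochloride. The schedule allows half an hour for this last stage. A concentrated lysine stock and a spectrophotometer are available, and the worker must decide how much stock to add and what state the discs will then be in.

Set the final lysine hydrochloride concentration at 50 mM, using a stock adjusted to pH 7.0. A larger excess looks as though it should act sooner, but this reagent is a salt, and the salt it contributes retards formation of the yellow-brown product. In protein-free solution under the stated conditions, the rate of coloring rises between 20 and 50 mM and then falls, so that 200 mM is slower than 20 mM. After a day, doses of 100–200 mM arrive at almost the same color. A deep final color is therefore no evidence of a prompt quench.

Leave the discs for 30 minutes at 25 °C. This is a workable period, but the quench is partial: judged by color in solution, about a quarter of the glutaraldehyde remains. Include the half hour in the reported cross-linking time, bearing in mind that cross-linking runs faster at this temperature than in the cold. Washing afterward is worth trying.

The ranking is not established inside gels or under other conditions. When the recipe changes, compare doses from 20 to 200 mM in clear, protein-free solution with the new buffer and glutaraldehyde level. Add a control of 50 mM lysine hydrochloride with 150 mM NaCl, which contains as much chloride as the highest dose. Record baseline-corrected absorbance at 437 nm over the first hour and calculate:

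Fraction converted = absorbance at time t ÷ shared 24-hour absorbance of the high doses.

The denominator is assumed to represent complete conversion. Select the dose giving the largest fraction within the time the material can tolerate.

A high dose might capture aldehyde equally fast and merely postpone the color. Where leftover aldehyde is critical, quench in parallel with 50 and 200 mM at equal pH, and measure free glutaraldehyde at the normal stopping time by a lysine-tolerant assay independent of this color. A greater residue at 200 mM shows that the excess is harmful to the quench. For routine swelling discs, proceed with 50 mM.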